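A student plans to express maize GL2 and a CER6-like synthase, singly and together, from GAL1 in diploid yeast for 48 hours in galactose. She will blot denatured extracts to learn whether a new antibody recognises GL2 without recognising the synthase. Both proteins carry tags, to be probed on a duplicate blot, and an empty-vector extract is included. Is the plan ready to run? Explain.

Model answer: A yeast protein might be mistaken for GL2, but the empty-vector lane would expose such background.

The design does rely on one culture regime, and an activity missing under one regime may emerge under another. Maize pairs illustrate this: they stop at 28:0 fatty acids after 48 hours under GAL1, but reach 30:0 after 72 hours in glucose under the constitutive GPD promoter, for unknown reasons. A test of chain extension should therefore start with GPD in a wild-type diploid.

To be misled in that way, however, one must be judging the proteins by their products. This student is measuring antibody binding to denatured polypeptides, which requires no elongation at all, and the tags independently show whether each protein is there. The plan is ready. She should induce with galactose as intended, and look for a band of GL2's size confined to the GL2-containing lanes, with none corresponding to the synthase.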